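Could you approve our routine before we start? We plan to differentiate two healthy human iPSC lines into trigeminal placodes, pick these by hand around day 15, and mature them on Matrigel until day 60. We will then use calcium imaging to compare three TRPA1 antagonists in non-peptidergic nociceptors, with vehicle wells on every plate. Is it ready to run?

I paused at the picking, because it parts immature cells from their neighbours, and cells that depend on local cues can then grow into a different type. That spoils an experiment when the type you need is the dependent one. Here, the surrounding flat cells probably sustain peptidergic fate, so anyone studying CGRP release should replate the entire culture.

You want non-peptidergic neurons, however, and those are what isolated placodes become. Pick them as planned and leave the flat cells behind. Expect a little under half of the neurons to answer a TRPA1 agonist, and image enough fields to compare your antagonists among those responders.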